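Seeing the methyl signals vanish from an NMR spectrum, a hurried chemist declares that hot thiolate has turned a 2,2′-bis(methylthio)biaryl into its dithiol. Yet the treatment can also expel one sulfur and close a ring, giving an equally symmetrical product. A step chosen for one job can do another, and its product can look entirely plausible.

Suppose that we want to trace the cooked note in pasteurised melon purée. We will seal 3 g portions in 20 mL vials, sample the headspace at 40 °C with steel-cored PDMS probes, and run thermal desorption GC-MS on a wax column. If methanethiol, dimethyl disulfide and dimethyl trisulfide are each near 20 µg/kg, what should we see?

Here too a reactive molecule passes through a supposedly simple step, where any side reaction would replace it with a believable relative.

| Synthesis | Melon |
|---|---|
| Methyl removal | Vapour collection |
| Hot thiolate | Possibly the steel |
| Expected dithiol | Methanethiol |
| Unplanned ring | Extra polysulfide |

We may see no thiol and too much trisulfide, and blame the wrong odorant.

Steel-cored probes can miss methanethiol entirely, even with carbon in the coating. Oxidation on steel is unproven and laboratories' results differ, so spike methanethiol alone near 10 µg/kg and watch whether the polysulfides rise. Do the same with the recommended sampler: a thin-film SPME device and one glass-jacketed PDMS stir bar, hung above unstirred purée for 150 minutes at 40 °C and desorbed in one tube.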